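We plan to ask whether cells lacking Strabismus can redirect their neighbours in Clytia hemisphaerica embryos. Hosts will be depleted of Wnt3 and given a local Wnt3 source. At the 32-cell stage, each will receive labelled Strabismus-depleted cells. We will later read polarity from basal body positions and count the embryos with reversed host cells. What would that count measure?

Draw each cell's arrow from basal body to apical centroid. Normally it points aborally. Strabismus knockdown reverses only aboral neighbours, and only far from the Wnt source. But very roughly a third of grafts protrude and, even without knockdown, turn surrounding arrows towards themselves. On the graft's aboral side, that is also a reversal. The count therefore mixes two causes.

Flush control grafts leave polarity normal, so shape lets you separate them. Make controls lacking only the Strabismus knockdown, classify shape before reading arrows, and count only flush grafts far from the source.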